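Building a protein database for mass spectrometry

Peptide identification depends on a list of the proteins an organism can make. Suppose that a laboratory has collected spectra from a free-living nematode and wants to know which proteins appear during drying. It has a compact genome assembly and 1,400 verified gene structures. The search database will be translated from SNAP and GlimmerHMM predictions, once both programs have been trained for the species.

The usual practice is to export the verified genes once, with 1,000-base flanks, for both programs. Its flaw is that flank length can influence accuracy as strongly as training set size, and differently in each program. SNAP may lose up to about ten points of exon accuracy at a length that does GlimmerHMM no harm. Peptides from exons absent from the database then go unidentified.

Settle the flanks before adjusting anything finer. Put aside one chromosome's verified genes for testing and another group for tuning. Extract the remainder with 250, 500 and 1,000 bases on both sides, correcting coordinates and preserving every gene. Train each program three times, and run the models over the chromosomes bearing the tuning genes.

Between each tuning gene's start and stop codons, count exactly matched exons. Divide by reference exons for sensitivity and by predicted exons for specificity. Whole-gene scores are no substitute, since they can stay flat while exons are lost. Adopt the best length for each program, verify it by resampling the training genes, and score the test set once before translating.

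If comparison is impossible, 250 bases is a reasonable start for SNAP in a compact genome, although support for that default is slim.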